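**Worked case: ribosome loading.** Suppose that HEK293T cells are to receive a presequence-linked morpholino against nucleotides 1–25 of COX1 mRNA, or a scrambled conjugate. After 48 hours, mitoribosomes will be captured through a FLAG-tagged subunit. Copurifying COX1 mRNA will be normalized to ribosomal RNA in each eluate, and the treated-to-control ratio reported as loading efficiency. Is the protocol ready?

Uneven capture is the familiar hazard of a pulldown, and the ribosomal RNA correction deals with it.

An efficiency, however, is a fraction, and this protocol measures only its numerator. The denominator is assumed to stay put. Yet a treatment that keeps a transcript out of use may also shrink its pool, and the two effects then multiply.

The unmeasured pool here is total COX1 mRNA. Despite being unable to cut RNA, a 5′ morpholino can reduce it rapidly and strongly in cultured human cells. If the pool fell to a quarter and loading per message halved, the eluate would show an eightfold defect where the true one was twofold. The loss is tentatively attributed to impaired translation, but ribosome inhibitors lower this RNA in some laboratories and not in others, so its occurrence and size must be checked locally.

The protocol needs amending. Add a harvest within the first few hours, and confirm in parallel wells that COX1 synthesis has dropped by labeling under emetine. Reserve some of every lysate before capture, and measure its COX1 mRNA against a nuclear reference and several untargeted mitochondrial messages. Report loading as the fold change in ribosome-bound COX1 mRNA divided by the fold change in input COX1 mRNA.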